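Weak labelling of ketones in river organic matter looks like a shortage of reagent, but can mean the opposite. When chemists tag these groups for mass spectrometry, a large excess gives nearly as little product as an underdose. Nobody knows why.

Blood vessels grown on chips also have a best dose. Medium taken from tumour cultures makes them tumour-like, but too much leaves them unable to carry fluid reliably, probably through overstimulation. In both cases, the ingredient that produces the result spoils it when supplied too generously.

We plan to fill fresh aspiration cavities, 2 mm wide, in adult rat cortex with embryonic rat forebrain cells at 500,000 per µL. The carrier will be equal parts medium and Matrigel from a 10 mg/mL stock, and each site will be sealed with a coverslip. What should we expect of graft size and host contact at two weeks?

Here too, a helpful ingredient is set high with no lower dose for comparison, so it may be past its peak. Matrigel corresponds to the reagent or tumour medium, and a well-filled cavity to the useful product, although no common mechanism is implied. Suspect variable grafts with gaps at the border, which could be wrongly blamed on the cells.

In mice, even one part Matrigel to two or three parts medium can give those faults, while 1:4 sets and fills more consistently, despite probably falling below the usual 3–4 mg/mL for a firm gel. Walls and packed cells may supply the missing support. Results differ between laboratories, and rats need their own check.

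1. Start at 1:4, about 2 mg/mL from this stock. Do not add Matrigel as a safety margin.
2. Pilot 1:3 and 1:5 alongside, using the same lot.
3. Rinse until bleeding stops, deliver the cold suspension, and allow 10–30 minutes before sealing.
4. At two weeks, compare area, variability and border gaps. Score vessels separately, since 1:5 may give smaller but better-vascularised grafts.
5. If grafts set but leave gaps, try further dilution first.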